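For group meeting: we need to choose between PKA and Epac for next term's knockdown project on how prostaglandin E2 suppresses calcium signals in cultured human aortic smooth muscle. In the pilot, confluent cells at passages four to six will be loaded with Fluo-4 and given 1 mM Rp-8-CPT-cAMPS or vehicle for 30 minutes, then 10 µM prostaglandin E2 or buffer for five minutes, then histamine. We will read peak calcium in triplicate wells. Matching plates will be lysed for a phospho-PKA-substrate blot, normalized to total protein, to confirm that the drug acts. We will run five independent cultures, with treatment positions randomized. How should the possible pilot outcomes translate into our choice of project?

If PKA really carries the suppression, would we see the inhibitor relieve it? The drug has to enter the cells, compete with cAMP at the kinase, and push activity below what is needed to suppress calcium. Entry seems likely with a lipophilic analogue at 1 mM for thirty minutes. The competition is much less secure, because 10 µM prostaglandin E2 is probably far above saturation for receptors that respond at nanomolar levels. The cells may make much more cAMP than they need, and a small surviving fraction of PKA activity could still give full suppression. We would then choose Epac for a response that runs through PKA.

Would the blot protect us? Only partly, since it pools abundant substrates from the whole cell. Those bands could fade convincingly while the relevant target, perhaps close to the cyclase, stays phosphorylated. We cannot tell how large this reserve is, but it could mislead us identically in all five cultures.

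Other worries look smaller. Randomization handles plate position, and the inhibitor-plus-buffer wells will expose direct effects on loading or the histamine response. At this concentration the analogue might also antagonize Epac, so even a rescue is provisional, though the knockdown itself will test that.

So we should replace the single prostaglandin dose with a series from about 0.1 nM to 10 µM, with and without inhibitor, blotting the matching plates as planned. If the inhibitor consistently weakens suppression or shifts its curve rightward while reducing phosphorylation, we choose PKA, even with no rescue at the top dose. If the curve stays put although stimulated phosphorylation is abolished at submaximal doses, we choose Epac as a working hypothesis reached by exclusion. If phosphorylation is poorly blocked, the pilot favors neither.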